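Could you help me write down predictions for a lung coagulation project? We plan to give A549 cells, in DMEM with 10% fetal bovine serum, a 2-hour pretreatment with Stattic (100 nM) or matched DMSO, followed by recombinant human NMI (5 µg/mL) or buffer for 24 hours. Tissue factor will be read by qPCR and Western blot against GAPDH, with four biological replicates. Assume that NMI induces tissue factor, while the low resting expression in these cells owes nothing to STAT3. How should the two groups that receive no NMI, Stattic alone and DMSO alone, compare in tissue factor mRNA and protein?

Let's follow tissue factor from gene to number. We start with low resting transcription that doesn't depend on STAT3, so blocking STAT3 leaves the supply of message unchanged. Serum may support some expression, but both groups get the same serum and DMSO. The message is translated, and the protein reaches the membrane, where it stays, is degraded or leaves on vesicles. We discard that shed fraction with the medium, but have no reason to expect more shedding in one group.

Could we lose tissue factor because Stattic damages the cells? It is a reactive electrophile, and 26 hours gives it time to act. However, toxicity generally takes micromolar concentrations, roughly ten or more times our 100 nM, and serum thiols should reduce the exposure further. Even modest cell loss would remove GAPDH along with tissue factor, leaving the ratio intact through extraction, qPCR and blotting. We would need selective loss from the surviving cells, which is unlikely at this dose.

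We should predict that Stattic alone and DMSO alone give essentially the same low tissue factor mRNA and protein, with a fold change near 1. Both Western bands may be faint, so their ratio will probably be noisier than the qPCR result.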